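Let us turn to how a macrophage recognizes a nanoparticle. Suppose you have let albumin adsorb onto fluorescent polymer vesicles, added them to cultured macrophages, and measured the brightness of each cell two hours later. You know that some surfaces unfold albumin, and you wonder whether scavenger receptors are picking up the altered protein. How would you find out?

Most people would add fucoidan and look for a decrease. Yet saturating fucoidan makes serum-free RAW 264.7 macrophages take up more protein-free polymersomes, whether neutral or charged. That push upward can hide a blocked receptor.

Other systems may differ, so measure the push yourself. Without serum, test naked and albumin-coated vesicles, each with inhibitor and vehicle. Remove the background, then divide treated by control fluorescence for each. When naked vesicles go up and coated ones go down, you have support for recognition. When both go up equally, you have none. When only naked ones move upward, suspect masked blockade.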